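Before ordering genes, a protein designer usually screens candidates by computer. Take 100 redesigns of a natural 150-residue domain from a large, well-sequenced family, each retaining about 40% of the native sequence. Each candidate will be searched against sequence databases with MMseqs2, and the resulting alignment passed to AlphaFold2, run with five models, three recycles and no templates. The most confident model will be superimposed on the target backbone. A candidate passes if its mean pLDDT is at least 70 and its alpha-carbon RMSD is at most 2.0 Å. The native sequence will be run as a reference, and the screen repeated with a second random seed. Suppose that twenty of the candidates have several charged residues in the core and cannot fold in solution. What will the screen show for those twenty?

Let's follow one of the twenty into the screen and ask what the predictor sees. At 40% identity over 150 residues, MMseqs2 will easily find the natural family. We therefore hand AlphaFold2 one defective sequence on top of hundreds or thousands of homologs that fold perfectly well. Their conservation and covariation describe the very backbone we are using as our target. Turning off templates leaves all that information in place.

Could several buried charges outweigh it? To fail, they would have to drag the mean pLDDT from a likely native value of around 90 to below 70, or shift the backbone by more than 2 Å. But AlphaFold2 does not calculate folding free energy. With a deep alignment, it usually builds the family fold and fits the offending side chains into it. We might see local dips in confidence, but averaging over 150 residues dilutes them, and choosing the best of five models makes the test more forgiving still.

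Would our checks warn us? The native sequence will pass, which shows only that the pipeline can recognise this fold. A second seed draws on the same family information, so it should reproduce the same mistake. Neither shows that we can reject a bad sequence.

So we should expect most, possibly all, of the twenty to pass, with confident, native-like models and scores that overlap those of the other eighty. Before ordering, we should rerun in single-sequence mode and inspect the models for buried, unpaired charges. We should also include deliberately core-disrupted sequences as negative controls and, if available, designs known to fold as positives. The native may itself fail without its alignment, so that failure alone would not invalidate the stricter screen.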